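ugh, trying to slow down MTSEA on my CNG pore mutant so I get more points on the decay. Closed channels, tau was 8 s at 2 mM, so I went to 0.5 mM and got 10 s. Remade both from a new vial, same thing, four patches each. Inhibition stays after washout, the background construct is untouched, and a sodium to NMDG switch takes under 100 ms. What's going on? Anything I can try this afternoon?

My best bet is that the rate is nearly saturated, since fourfold dilution should otherwise have given 32 s. MTSEA may bind, then wait for a rare opening or another slow conformational change to expose the cysteine, putting a floor under tau.

This afternoon, try 100, 20 and 5 µM, freshly diluted at the same pH. Fit tau against 1/C with a free intercept: tau = tau_min × (1 + K/C). Your numbers suggest a 7 s floor and K near 0.2 mM, predicting roughly 20, 75 and 270 s. Allow four to five time constants, checking rundown without reagent. Then repeat one low concentration in saturating cGMP. Much faster modification would support gating as the limit.

Alternatively, modification is fast and the current falls slowly afterwards. Give a one-second pulse at 2 mM and wash. Continued decline in clean solution points to that.

If you just need more points, use half-second applications, test between them, and plot against cumulative exposure. Only quote a second-order rate constant where rate scales with concentration.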